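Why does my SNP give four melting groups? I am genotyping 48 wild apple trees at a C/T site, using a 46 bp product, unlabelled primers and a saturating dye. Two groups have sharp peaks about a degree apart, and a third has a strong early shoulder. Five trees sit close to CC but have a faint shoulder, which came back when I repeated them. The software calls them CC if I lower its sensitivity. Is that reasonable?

Leave those five uncalled and sequence both primer binding sites. Use outside primers to amplify roughly 500 bp around the SNP from one of the five, a clear CT and a CC. Reading the 46 bp product won't help, because its ends are your oligos.

They may be heterozygotes whose T chromosome mismatches a primer. That allele would get a late start and stay scarce, leaving fewer heteroduplexes and a curve resembling CC. Lowering the sensitivity simply hides the warning.

Compare every base under both primers, right out to the 5' ends. A mismatch there permits extension but can still weaken annealing to genomic DNA. Support for that effect is thin, and not every such mismatch matters, so check whether a variant tracks your odd shape.

If either site varies, switch markers. If you need this particular SNP, type it by sequencing, or move the primer and revalidate on about two dozen diverse trees. Include replicates and sequence some from each group, even tidy homozygotes, since a wholly missed allele leaves no shoulder.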